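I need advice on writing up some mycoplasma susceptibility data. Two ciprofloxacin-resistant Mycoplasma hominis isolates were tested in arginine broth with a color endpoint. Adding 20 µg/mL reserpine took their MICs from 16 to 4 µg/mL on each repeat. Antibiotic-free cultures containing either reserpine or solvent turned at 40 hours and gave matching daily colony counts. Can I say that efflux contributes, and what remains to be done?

A hasty verdict would discard these shifts as reserpine toxicity and lose a sound result. That concern applies when the inhibitor slows the organism by itself, as 20 µg/mL does in Mycoplasma hyopneumoniae. The indicator then changes late, making the antibiotic look more potent. Your M. hominis cultures turned on time and multiplied normally with reserpine, so that explanation does not apply.

Proceed with the standard analysis.

1. Keep the data obtained at 20 µg/mL. Repeating everything at a lower dose is unnecessary and might block the pumps less completely.
2. Report the reduction as 16 divided by 4, or fourfold. Since it is reproducible, it meets the conventional criterion.
3. Present the antibiotic-free controls beside the MICs.
4. Sequence the resistance-determining regions of the gyrase and topoisomerase IV genes, because target changes can coexist with efflux and may explain the remaining resistance.

You can write that the results support a reserpine-sensitive efflux contribution. Avoid naming a transporter, since reserpine acts on several families.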